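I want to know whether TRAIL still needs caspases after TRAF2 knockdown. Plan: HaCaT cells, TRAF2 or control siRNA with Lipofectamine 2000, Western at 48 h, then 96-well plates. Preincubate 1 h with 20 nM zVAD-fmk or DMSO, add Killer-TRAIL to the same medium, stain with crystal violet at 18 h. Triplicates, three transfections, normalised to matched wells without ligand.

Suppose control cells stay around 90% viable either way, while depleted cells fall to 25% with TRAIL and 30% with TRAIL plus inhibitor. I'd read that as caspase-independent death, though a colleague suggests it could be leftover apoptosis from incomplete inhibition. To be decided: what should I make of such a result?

Your reading depends on caspases being inactive in the inhibitor wells, so the dose matters. You have written 20 nM zVAD-fmk, whereas blocking death receptor apoptosis in intact cells usually takes roughly 10 to 50 µM. Nanomolar concentrations can inhibit purified caspases, but uptake and inhibitor loss make cells far more demanding. At about a thousandth of the usual dose, an hour's preincubation won't compensate, and your inhibitor wells will be close to a second set of DMSO wells.

Nor does using the same dose in both siRNA groups cancel the problem. Control cells stay 90% viable without inhibitor, so they have almost no death to rescue and cannot show that it works. TRAF2 depletion can also strengthen caspase-8 activation, so an inadequate block would show up specifically in the depleted cells. Your colleague's explanation needs nearly all the apoptosis to escape inhibition, which is just what I'd expect at 20 nM.

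I would conclude that the knockdown sensitises cells to TRAIL, most likely through ordinary apoptosis, and that 25% versus 30% tells you nothing about caspase independence. Check whether nM is a slip for µM, and run it at 20 to 50 µM with matched DMSO. Confirm in the depleted cells that PARP cleavage and caspase-3 activity are suppressed. If death persists under that verified block, you can call it caspase-independent, and rescue by adding necrostatin-1s or necrosulfonamide would point to necroptosis.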